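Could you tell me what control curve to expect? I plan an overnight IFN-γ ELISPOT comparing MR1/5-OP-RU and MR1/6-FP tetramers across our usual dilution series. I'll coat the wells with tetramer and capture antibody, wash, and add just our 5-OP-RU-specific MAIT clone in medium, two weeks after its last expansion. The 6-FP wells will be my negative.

People usually worry about leftover activation from expansion, but two weeks should have let that subside.

You are relying on a comparator that closely resembles the stimulus, and any activity of its own would narrow the difference you measure. MR1/6-FP can behave that way when given to dendritic cells, stimulating a clone at high concentrations for unknown reasons. That upturn, though, belongs to an assay in which presenting cells receive soluble reagent. Your tetramer is stuck to the plate and the clone is alone, so you're testing direct recognition, the format in which this control is silent.

Expect a flat 6-FP curve at background and a 5-OP-RU response that rises with coating concentration. Run the series as planned, with 6-FP as your negative.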